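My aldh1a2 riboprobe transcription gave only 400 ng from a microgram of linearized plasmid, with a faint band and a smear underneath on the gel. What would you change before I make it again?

I'd repurify the template first. You should get roughly 10 μg, and low yield with a smear suggests RNase, often carried over from the miniprep.

1. Confirm complete linearization, treat with proteinase K, then phenol/chloroform extract and ethanol precipitate. Wash with 70% ethanol and air dry.
2. Use fresh RNase-free water and labelling mix, with 1 μg template and 20 to 40 units of RNase inhibitor in 20 μL.
3. Assemble at room temperature, since spermidine precipitates cold DNA, and incubate for two hours at 37°C.
4. Run 1 μL from before DNase and after cleanup on a fresh gel, heating in formamide dye first. If only the first looks good, replace the DNase and cleanup reagents.

If both look poor, transcribe a proven template. If that fails too, replace the polymerase and buffer.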